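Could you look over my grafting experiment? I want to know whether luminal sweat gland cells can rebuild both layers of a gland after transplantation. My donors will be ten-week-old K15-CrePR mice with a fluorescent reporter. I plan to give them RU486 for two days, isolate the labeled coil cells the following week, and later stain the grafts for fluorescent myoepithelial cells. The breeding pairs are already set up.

In adult sweat glands, K15-CrePR marks myoepithelial cells as well as luminal ones, even after a two-day pulse. Your grafts could therefore contain both labeled layers without any change of fate.

Treat the donors daily from postnatal day 5 through 9, when the promoter appears more selective, then raise them untreated until transplantation. Experience differs between labs, so examine littermates at day 22 with K18 and p63 staining. Graft only if the myoepithelial share of labeled coil cells is near zero and luminal labeling is well above that in vehicle-treated mice.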